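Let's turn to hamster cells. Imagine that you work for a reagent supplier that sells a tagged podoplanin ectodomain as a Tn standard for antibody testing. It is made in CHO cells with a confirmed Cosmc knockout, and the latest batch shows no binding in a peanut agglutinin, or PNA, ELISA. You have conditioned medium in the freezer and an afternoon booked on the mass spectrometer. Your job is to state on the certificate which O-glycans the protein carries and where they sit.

Search for core 1 as well as Tn, and do it on your very first pass. Why, when the knockout is confirmed? Ask yourself which gene is gone. Cosmc helps the core 1 synthase fold, and the gene for that enzyme, C1galt1, is still there. A small amount of Gal-GalNAc can persist, visible to the spectrometer even when PNA sees nothing. Offer your software only Tn, and it leaves those spectra unassigned. Your certificate then claims a uniformity you never tested.

Now, laboratories have had mixed results, and the idea that some enzyme folds without Cosmc is untested. You have to find out what is true of your own CHO batch.

At the bench, capture the protein by its tag, or use Jacalin, which holds both glycans. VVA selects for Tn and can conceal the minority you are looking for.

At the computer, enter two variable modifications on serine and threonine: HexNAc at 203.0794 daltons and Hex1HexNAc1 at 365.1322. Let them share a peptide, and raise the modification limit until every site can be filled. Did you skip desialylation? Then look at m/z 274.092 and 292.103. If either ion appears, add sialylated forms at 291.0954 daltons per NeuAc.

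Next, make each core 1 hit earn its place. You want a precursor 162.0528 daltons heavier than its all-Tn counterpart, and you want the oxonium ion at 366.140. Locate the sugars by electron-transfer fragmentation, because core 1 with a separate Tn weighs exactly what one galactosylated core 3 does. If the fragments can't decide, write "ambiguous."

Finally, scan the peptide spectra, and the intact mass if you have it, for hexose steps you haven't explained. Quote proportions loosely, since glycoforms ionize unequally.

And if your customer requires a standard with no core 1 at all? Knock out C1galt1 itself, and test that product too.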